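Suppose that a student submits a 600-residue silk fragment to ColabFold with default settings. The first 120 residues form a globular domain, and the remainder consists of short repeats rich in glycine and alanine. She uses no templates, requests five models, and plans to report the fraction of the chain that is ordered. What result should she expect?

The query joins two very different kinds of sequence, and one search must serve both. If retrieval favours one kind, the final model may map where information was available, while appearing to map where structure exists.

In this case MMseqs2 is likely to find relatives of the globular domain and may find almost none for the repeats, probably because it suppresses matches with skewed composition. She should therefore expect a folded domain trailing extended coil. Her estimate of about one fifth ordered could be far too low, even with all five models in agreement.

Coil in a nearly unaligned region is not grounds for calling it disordered. She should plot the number of non-gap sequences along the chain, then rerun the unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify. The merged alignment may be hundreds of times deeper and give a consistent fold, although evidence for this is narrow and some repeats really are disordered. She should report both searches, with depth and pLDDT for each domain, and state that the prediction depends on the alignment if the coil folds.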